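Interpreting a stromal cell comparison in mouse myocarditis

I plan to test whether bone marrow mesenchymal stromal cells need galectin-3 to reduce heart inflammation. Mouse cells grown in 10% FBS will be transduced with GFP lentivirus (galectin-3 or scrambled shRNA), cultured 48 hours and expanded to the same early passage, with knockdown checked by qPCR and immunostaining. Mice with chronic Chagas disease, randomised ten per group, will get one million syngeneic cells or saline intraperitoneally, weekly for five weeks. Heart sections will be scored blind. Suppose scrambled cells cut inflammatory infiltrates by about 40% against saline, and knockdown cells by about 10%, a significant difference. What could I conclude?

The comparison that answers your question is knockdown against scrambled cells, and that difference is significant in randomised groups scored blind. Scrambled cells leave about 60% of the infiltrate seen with saline, whereas knockdown cells leave about 90%. Roughly three quarters of the benefit is therefore lost, although with ten mice per group that fraction is imprecise.

One might wonder about giving five injections of cells that express GFP and carry bovine serum proteins. Even syngeneic mice can respond to these antigens and clear later doses faster. To create your result, however, that exposure would have to differ between the two cell groups. Both have the same serum, vector backbone, GFP, passage, dose and schedule. Such a response might limit the benefit in both groups, but it would not explain the gap between them. The 40% reduction with scrambled cells also shows that cells prepared this way remain effective.

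The remaining 10% should be read with its confidence interval, since it may be indistinguishable from saline. If real, it could reflect residual galectin-3 or an independent mechanism. As for how the protein acts, it could help the cells survive, migrate or suppress immune responses, and any of these would count as the cells needing it. Tracking the injected cells and testing their suppression of T cells would help distinguish those routes, while a second hairpin or a rescue would be the usual confirmation of target specificity.

You could conclude that knocking down galectin-3 substantially weakens the ability of these stromal cells to reduce heart inflammation in mice with chronic Chagas disease. This supports the view that they need their own galectin-3 for the full anti-inflammatory effect.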